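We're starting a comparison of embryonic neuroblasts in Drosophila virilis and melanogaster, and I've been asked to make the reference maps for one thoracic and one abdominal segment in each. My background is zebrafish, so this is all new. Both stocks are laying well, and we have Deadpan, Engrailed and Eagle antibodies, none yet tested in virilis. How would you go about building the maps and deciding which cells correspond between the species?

I'd map T2 and A1 in melanogaster first, against the published Doe and Broadus maps, then repeat in virilis. Test each antibody on both species in parallel, fixing for 20 minutes in 4% formaldehyde with heptane. If one fails, use HCR with virilis-specific probes.

Match stages by morphology, since virilis develops more slowly. Image flat preparations at stages 9 to 12, and record Deadpan-positive nuclei relative to the midline and Engrailed stripe in about ten hemisegments per segment and stage, from several embryos.

Call cells equivalent by markers, supported by position and order of appearance. Your antibodies won't identify every cell, so add gooseberry, vnd, ind and msh probes, and check progeny for doubtful matches. In stage 12 melanogaster, expect three Msh-positive neuroblasts in T2 that A1 lacks: NB2-3, NB5-7 and a fifth Eagle cell, provisionally NB3-4. This sits where you'd expect NB3-3, which is its Msh-negative lateral neighbour. Check whether virilis matches. Leave unexpected cells unassigned, even in melanogaster, rather than forcing them onto the published map.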